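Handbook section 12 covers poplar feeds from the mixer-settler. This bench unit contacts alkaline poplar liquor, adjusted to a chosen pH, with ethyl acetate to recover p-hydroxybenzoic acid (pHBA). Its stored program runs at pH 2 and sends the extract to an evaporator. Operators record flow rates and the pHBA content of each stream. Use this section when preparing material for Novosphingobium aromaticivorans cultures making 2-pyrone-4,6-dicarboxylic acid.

1. Change the setpoint to pH 5.5 and make two passes at equal phase volumes. The stored program apparently collects other acids too. Its oil can demand around four ammonium ions per pHBA, causing inhibition that outweighs any additional aromatic substrate.
2. Assay the spent liquor, because recovery needs confirming for each material and apparatus.
3. Strip the loaded solvent repeatedly with plain water until little pHBA emerges, replacing lost ethyl acetate. Water adds no cations and leaves colored material behind.
4. Concentrate to about 75 mM pHBA and neutralize with ammonium hydroxide, as sodium is tolerated less well. Dilute into medium to 45 mM pHBA and 50 mM glucose.
5. Label the bottle with its measured ammonium-to-pHBA molar ratio, which reveals what a pHBA assay misses. Repurify or dilute batches well above 1.
6. Multiply that ratio by the planned pHBA concentration and add ammonium from pH control. Stay below roughly 100 mM, where conversion starts to suffer.
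7. Dose to keep culture pHBA under 20 mM, and verify near-complete conversion, because these limits rest on little evidence.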